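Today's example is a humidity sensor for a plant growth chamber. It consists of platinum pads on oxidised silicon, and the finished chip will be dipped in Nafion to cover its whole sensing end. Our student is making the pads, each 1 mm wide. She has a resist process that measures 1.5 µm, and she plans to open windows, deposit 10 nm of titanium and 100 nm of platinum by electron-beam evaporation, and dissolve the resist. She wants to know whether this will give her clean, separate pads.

You may remember that a tenfold margin of resist over film can be misleading. That happens when we lift off a coating spun from a dilute dispersion, as with Nafion. A film of a hundred or so nanometres then starts as tens of micrometres of liquid, which can drown a low step and dry into a connected sheet. For that job, we would start with 15–20 µm of resist.

Now ask what lands on this student's resist. It is evaporated metal, which arrives as vapour and condenses as a solid. There is no liquid layer to allow for. The Nafion goes on after the resist has gone, so it plays no part in the liftoff. We can simply compare 1.5 µm with 110 nm. The ratio is nearly fourteen, comfortably above the common guideline of about three, and she should go ahead.

First, she cleans and dries the wafer, spins her usual liftoff resist and bakes it according to its data sheet. Second, she exposes and develops it to produce an undercut, using a negative, image-reversal or bilayer process. The overhang shadows the foot of the wall, leaving a break in the metal. Third, she checks that the windows are clear and removes residue with a brief oxygen plasma.

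Fourth, she evaporates the titanium and then the platinum without breaking vacuum. She keeps the wafer facing the source, to limit sidewall coating, and avoids overheating the resist. Fifth, she soaks the wafer in the recommended remover until the surplus metal floats free, agitating gently. She rinses it before it can dry, so that flakes do not stick.

Finally, she looks for ragged edges under the microscope, measures the step height and checks that neighbouring pads are electrically isolated. If she finds upright fences of metal, she should examine the undercut. Her resist is already tall enough.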